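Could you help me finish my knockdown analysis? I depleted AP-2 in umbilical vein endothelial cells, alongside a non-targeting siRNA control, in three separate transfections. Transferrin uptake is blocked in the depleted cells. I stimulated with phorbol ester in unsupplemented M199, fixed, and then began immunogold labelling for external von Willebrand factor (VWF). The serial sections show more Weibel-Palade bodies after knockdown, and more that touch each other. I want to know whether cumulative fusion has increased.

You can answer this with the sections you have. I would ask for extra groups if anti-VWF antibody had been bathing the cells as they secreted, because it holds cargo in place and can magnify the effect of a treatment that slows release. Your labelling began after fixation, so compare knockdown with control as usual.

First, hide the sample identities and trace every gold-positive granule in your chosen cells through the series. Record whether it clearly contacts another granule's membrane.

Next, express those contacts as a fraction of fused granules. This is the essential step, because AP-2 depletion raises granule number and raw counts would exaggerate the change.

Then calculate knockdown minus control for each transfection, and present all three differences with their mean and uncertainty.

A consistently higher fraction, together with your transferrin result, supports the idea that clathrin-mediated retrieval limits cumulative fusion. Keep the wording modest, since contact only stands in for fusion and these images cannot show that fusion machinery accumulates.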